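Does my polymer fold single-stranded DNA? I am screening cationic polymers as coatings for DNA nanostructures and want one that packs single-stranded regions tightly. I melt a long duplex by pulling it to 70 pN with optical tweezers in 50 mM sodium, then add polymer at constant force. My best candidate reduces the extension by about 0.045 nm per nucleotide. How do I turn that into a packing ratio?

Hold off on the ratio, because you could get that signal with no packing at all. Your melted duplex probably still carries its second strand, hanging slack. If the polymer sticks the strands together, each holds 35 pN instead of 70 and recoils accordingly.

You can estimate the recoil with the extensible freely jointed chain, x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Reasonable values in your salt are L = 0.565 nm/nt, p = 0.72 nm and S = 800 pN, with kT = 4.11 pN·nm. They put x(70) − x(35) just under 0.05 nm/nt. That makes coupling the leading explanation, and your screen may be selecting the best bridger.

This reasoning comes from indirect evidence with protein, so test it for your polymer. Anchor both beads to a single strand, remove its partner with exonuclease, and check the bare curve against the model. Then add polymer at 70 pN in the same buffer, using binding and washout kinetics to rule out poor coverage. If the signal largely goes away, it needed two strands. Rank your candidates on the true single strand at several forces, since high tension can hide real folding.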